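Saturation-transfer NMR is meant to map where a sugar chain touches a protein. However, it only reports contacts whose spectral lines remain sharp. An important contact can broaden out of sight, probably by switching between bound and free states. In general, a method with an added condition overlooks real cases that violate it.

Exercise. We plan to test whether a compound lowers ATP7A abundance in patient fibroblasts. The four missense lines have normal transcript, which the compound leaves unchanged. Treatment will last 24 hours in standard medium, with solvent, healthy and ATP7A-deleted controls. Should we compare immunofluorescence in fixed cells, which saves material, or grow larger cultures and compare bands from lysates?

Solution. One option depends on the target's arrangement as well as its amount, so rearrangement can pass for loss. The NMR contact needs a sharp line, and endogenous ATP7A needs a compact pool in the trans-Golgi network. A compound that merely scattered it would appear to destroy it. A variant that was already scattered would appear to have nothing left to lose.

Choose the lysates. A normal quantity of dispersed ATP7A can stain like a null, so with normal RNA, suspect failed Golgi localisation before degradation. Run treated and solvent samples on one Western blot, equally loaded, with healthy and deleted cells. Report lowered abundance only if the band weakens. Lost staining with an unchanged band means redistribution.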